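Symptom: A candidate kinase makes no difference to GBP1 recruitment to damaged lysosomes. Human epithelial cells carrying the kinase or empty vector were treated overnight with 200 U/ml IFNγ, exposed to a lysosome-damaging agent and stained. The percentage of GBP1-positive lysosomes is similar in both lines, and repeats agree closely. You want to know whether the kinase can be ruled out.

Do not exclude it yet. Abundant GBP1 may overwhelm the kinase, and a lysosome that loses half its coat still counts as positive.

Remedy: Titrate IFNγ from 0.1 to 200 U/ml in control cells, with an untreated well. Compare kinase, inactive mutant and vector at doses where recruitment is still rising, including the lowest with reliable signal, and at 200 U/ml. Outline lysosomes using a separate marker and measure background-subtracted GBP1 intensity at a fixed, unsaturated exposure. Accept the negative if intensities match throughout that range.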